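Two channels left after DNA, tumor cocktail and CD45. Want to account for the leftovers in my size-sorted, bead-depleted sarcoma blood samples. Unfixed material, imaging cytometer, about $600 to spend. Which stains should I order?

Order fluorescent concanavalin A and anti-CD235a (glycophorin A). The likeliest unexplained leftovers are bare nuclei, which sort with cells but lack the surface antigens needed for depletion and staining. Concanavalin A binds their envelope, while CD235a picks out erythroblasts, probably the next largest group. Choose conjugates that match your free channels. Small sizes should total roughly $300 to $400, though check current prices.

Spend the remainder on CD41 in the same color as CD235a, for use in a second aliquot. It picks out megakaryocytes, which size sorting enriches, and platelet-coated cells. With CD45, these stains can cover most of the background. If much remains, recheck thresholds, then borrow a viability dye such as Zombie NIR for dead cells, or CD31 for endothelial cells, remembering that it stains platelets, some leukocytes and vascular sarcomas too. I'd skip vimentin, CD34 and CD146, because they can mark both sarcoma and normal cells.

The mix varies with the sorter and patient, so before ordering, look through about 200 unexplained events in your existing files. DNA without a brightfield cell outline supports bare nuclei. Lobed nuclei suggest CD45-dim granulocytes, which you can catch by adding CD16 or CD66b to the CD45 channel. If very large, DNA-bright objects dominate, give CD41 the permanent channel.

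Concanavalin A can also bind cell surfaces, so titrate it on intact cells and deliberately isolated nuclei. If using a viability dye, apply it first, starting at 1:1,000 in protein-free PBS for 15 to 20 minutes. Wash with BSA-containing buffer, Fc block, and add titrated antibodies and lectin for 20 to 30 minutes on ice, without EDTA. Run within an hour or so, because unfixed neutrophils deteriorate quickly. Include single-stain controls, using heat-killed cells for any viability dye.

Score DNA-positive, lectin-positive events lacking all other markers as bare nuclei, confirming in brightfield. Put healthy blood through the same process to see which leftovers occur without cancer. Inspect CD41-positive images before excluding them, since megakaryocytes stain continuously while platelets stuck to a tumor cell give patchy staining. Report anything still negative as unclassified. It could include tumor cells your cocktail misses, but showing that takes FISH or sequencing for a known alteration.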